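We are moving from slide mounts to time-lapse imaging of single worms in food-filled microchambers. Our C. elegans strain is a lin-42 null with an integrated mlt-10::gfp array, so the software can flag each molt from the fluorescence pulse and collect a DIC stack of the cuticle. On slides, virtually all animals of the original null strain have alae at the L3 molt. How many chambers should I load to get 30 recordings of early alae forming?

Hold off on that calculation, because your slide frequency belongs to a different strain. The mlt-10::gfp array can remove precocious alae from roughly three quarters of lin-42 nulls, so most recordings could show none.

Run a pilot with marked and unmarked nulls in neighboring chambers. Hatch them onto ample food, since starvation also suppresses the phenotype. Follow the molts by transmitted light and confirm that vulval invagination marks the L3 molt. Score about 20 of each by DIC as having absent, partial or complete alae, then compare the any-alae and complete-alae fractions with Fisher's exact test. The evidence for suppression comes from one null allele, so this also checks yours.

If the array lowers either fraction, record unmarked animals. Should you need fluorescent nuclei, try elt-5::his-24::mCherry and validate it the same way.

Then load 30 ÷ (fraction reaching the molt × fraction with alae) chambers, plus spares. With about three quarters arresting young, that means roughly 120 for unmarked nulls, against perhaps 500 for your present strain.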